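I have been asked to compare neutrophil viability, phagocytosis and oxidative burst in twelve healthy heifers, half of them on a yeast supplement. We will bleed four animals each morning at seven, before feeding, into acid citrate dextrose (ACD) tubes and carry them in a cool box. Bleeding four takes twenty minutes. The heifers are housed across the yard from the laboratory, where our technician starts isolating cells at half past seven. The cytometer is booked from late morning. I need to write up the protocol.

My first question with neutrophils is how long the blood waits. They enter apoptosis within hours even when chilled, and ACD buys no more time than EDTA. If these tubes sat until evening, I would expect many preparations to miss 80% viability by six hours, and roughly a third of the cells to be apoptotic by twelve. That is why isolation should start within three hours of the first bleed.

Here the first tube is drawn at seven and isolation starts at half past. The longest wait is thirty minutes, so the schedule can stand. I need no courier, field bench or storage test.

The protocol will be the ordinary one.

1. I will bleed two supplemented and two control heifers each morning, alternating groups, mixing the tubes gently and noting the times.
2. We will walk the tubes over and isolate all four together, as planned, then count the cells and adjust them to the same concentration.
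3. We will stain an aliquot with a granulocyte marker, annexin V and propidium iodide, using calcium-containing binding buffer. Dye exclusion alone would count early apoptotic cells as alive.
4. I will exclude only debris by scatter, because a tight gate can hide dying cells. Viability is the number of neutrophils negative for both annexin V and propidium iodide, divided by all neutrophils. I will report how many preparations reach 80%.
5. We will run phagocytosis and oxidative burst straight away, with their negative controls. I will fix and report the glucose concentration in the medium. Glucose can raise the burst and might mask a dietary effect, so if cells allow I will run both none and 7.2 mM.
6. I will compare the diets with the heifer as the experimental unit, allowing for sampling day.

I can confirm the bookings as they are.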